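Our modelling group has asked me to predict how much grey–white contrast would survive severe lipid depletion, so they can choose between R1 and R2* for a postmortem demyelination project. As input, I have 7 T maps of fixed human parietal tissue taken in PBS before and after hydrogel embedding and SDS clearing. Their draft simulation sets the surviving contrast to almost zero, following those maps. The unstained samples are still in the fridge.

First I must get those samples back to their starting volume in 47.5% 2,2′-thiodiethanol (TDE) and image them again. SDS-cleared tissue takes up water, sometimes reaching three times its former volume, and stays oversized after PBS washes. Under simple dilution, that would make a real 30% remainder appear as 10%. A simulation built on it would probably overstate how strongly both rates respond to lipid loss.

The existing scans give me the baseline and swollen states, once I confirm that SDS washout was complete. I'll leave the samples in TDE until repeat measurements show steady volumes and rates, then collect the final maps before anyone stains them. Each session needs a vial of medium, and I'll look for the PBS reference in the old images. Segmenting all three states will tell me whether grey and white matter have each regained roughly their initial volume.

Next I'll subtract grey from white to get C, separately for R1 and R2*. The loss is 1 − C(after)/C(baseline). The modellers will get two versions, one matched for buffer and one for volume, and should run both. If their preferred rate changes between runs, these data don't settle the choice.

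To probe dilution, I'll subtract the medium's rate from each tissue's rate, multiply by that tissue's volume relative to baseline, and recompute C. This correction hasn't been validated, but similar corrected values in PBS and TDE would favour dilution. A gap would point to solvent effects or an inadequate model.

Neither input represents lipid removal alone. I'll examine the TDE vial and echo decays because the solvent gives signal and modifies relaxation. Neighbouring tissue needs testing for lipid left in slow-clearing white matter, and for iron washout, which could make R2* look misleadingly sensitive to lipid. Finally, I'll warn the group that contrast recovery in TDE rests on scant, qualitative evidence. They should use our measured values and not carry them over to young animals or other clearing chemistries.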